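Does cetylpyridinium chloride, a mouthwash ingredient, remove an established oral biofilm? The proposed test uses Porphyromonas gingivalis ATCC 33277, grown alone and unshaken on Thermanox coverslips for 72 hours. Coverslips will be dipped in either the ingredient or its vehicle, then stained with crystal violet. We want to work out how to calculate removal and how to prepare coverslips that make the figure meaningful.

Let T be the treated reading and V the vehicle reading, each minus its matching medium-only coverslip. The fraction removed is 1 − T/V. As V approaches zero, noise overwhelms that ratio, so everything depends on having biofilm attached before treatment.

It is tempting to increase V by seeding more cells. However, V reflects only what stays on the plastic, and for this strain alone on Thermanox, a denser inoculum can leave less or nothing. A final A600 of 0.01, though not a proven optimum, supplies clearly stainable biofilm by day three.

The preparation follows from that. Wash a 48-hour culture once with phosphate-buffered saline and seed at 0.01 in pre-reduced brain heart infusion with added hemin and menadione. During 72 anaerobic hours, replace about three-quarters of the medium daily, then rinse once gently in the buffer.

If a heavier inoculum gives a small V, compare untreated, identically handled replicates at that density and 0.01, all from one culture, before going higher. Where the heavier set's corrected staining is clearly lower, attempt the removal test next at 0.01.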